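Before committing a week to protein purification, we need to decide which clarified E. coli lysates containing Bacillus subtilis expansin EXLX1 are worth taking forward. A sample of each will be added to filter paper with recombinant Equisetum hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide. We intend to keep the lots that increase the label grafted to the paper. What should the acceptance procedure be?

1. Screen every lot at pH 4.5, where expansin's stimulation is largest. It is moderate at pH 6–6.8 and, for reasons unknown, small or missing at HTG's optimum of 5.5. Screening at that optimum could send good lots down the drain.
2. Confirm the pH in a scaled-up mock reaction, because phosphate carried in with the sample shifts it.
3. Prepare matched empty-vector lysate as the comparator. Against buffer alone, a lot could pass merely because of its other lysate components or glycerol.
4. Add bovine serum albumin to all reactions so that general protein effects do not earn a pass.
5. Assay in triplicate with inactive-HTG blanks, which measure the label retained without grafting.
6. Subtract the blanks and divide each lot's counts by its comparator's. Treat the result as evidence of activity only, since ranking lots first requires a check that counts follow dose at pH 4.5.
7. Take forward the lots whose ratios are reproducibly above 1, because these stimulate HTG beyond what the host lysate does.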